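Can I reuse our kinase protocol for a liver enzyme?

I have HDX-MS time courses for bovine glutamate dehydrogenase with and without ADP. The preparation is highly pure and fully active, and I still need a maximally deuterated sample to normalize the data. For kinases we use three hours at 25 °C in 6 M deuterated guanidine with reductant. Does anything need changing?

Best answer: Your protocol is fine. Enzyme activity matters at this step when the protein is a protease, which may digest itself in the guanidine and so needs controls with and without an active-site inhibitor. Glutamate dehydrogenase does not cleave peptide bonds, so a single uninhibited control will do.

Match its deuterium fraction to your labeling reactions and process it like your other samples. Percent uptake is then 100 × (m − m0)/(mFD − m0), where m is the time-point centroid, m0 the undeuterated centroid and mFD the control centroid.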